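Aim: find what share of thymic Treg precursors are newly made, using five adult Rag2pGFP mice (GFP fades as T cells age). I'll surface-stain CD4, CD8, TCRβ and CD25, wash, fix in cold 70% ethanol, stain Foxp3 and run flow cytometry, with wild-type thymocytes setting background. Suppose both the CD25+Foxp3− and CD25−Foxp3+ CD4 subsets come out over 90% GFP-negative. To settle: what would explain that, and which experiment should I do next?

Ethanol permeabilises cells without crosslinking their proteins, and this reporter is soluble GFP. It will largely wash out, and ethanol can also destroy the fluorescence of what remains. That is enough to make newly formed cells look negative, and wild-type thymocytes cannot reveal the loss because they had no GFP to begin with.

Older, recirculating cells are truly GFP-negative, but they are mainly mature CD25+Foxp3+ Tregs. Over 90% negativity in both precursor subsets therefore points to the fixation and says nothing reliable about age. I can check the existing files: double-positive thymocytes should be very bright, and most conventional CD4 single-positive cells should be positive.

Next I will split one reporter thymus into unfixed, ethanol-fixed and formaldehyde-fixed samples, using roughly 2% formaldehyde before permeabilising the last. I will compare GFP in those reference populations and confirm that Foxp3 still stains. Once GFP retention matches the live sample reasonably well, I can repeat the five mice. Alternatively, crossing in a Foxp3-RFP reporter would allow the whole measurement in live cells.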